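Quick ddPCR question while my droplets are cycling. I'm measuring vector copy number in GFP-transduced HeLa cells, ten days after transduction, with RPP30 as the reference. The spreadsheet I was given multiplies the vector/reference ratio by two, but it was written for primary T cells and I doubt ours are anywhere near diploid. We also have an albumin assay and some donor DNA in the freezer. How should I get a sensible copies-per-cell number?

You're right to drop the two. Copies per cell equals the vector/RPP30 ratio multiplied by RPP30 copies per cell. HeLa is roughly triploid, so three is a reasonable provisional multiplier, but it varies by locus and subline. Today's run remains usable as vector copies per RPP30 copy.

Next, run albumin against RPP30 on your HeLa and donor DNA. The donor should give 1:1. A different HeLa ratio reveals unequal locus numbers, although agreement cannot establish ploidy.

For an absolute number, directly lyse a carefully counted HeLa sample and measure RPP30 copies per input cell, ideally alongside counted diploid cells to check recovery. If you're only comparing transductions within this HeLa stock, the ratio alone is enough.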